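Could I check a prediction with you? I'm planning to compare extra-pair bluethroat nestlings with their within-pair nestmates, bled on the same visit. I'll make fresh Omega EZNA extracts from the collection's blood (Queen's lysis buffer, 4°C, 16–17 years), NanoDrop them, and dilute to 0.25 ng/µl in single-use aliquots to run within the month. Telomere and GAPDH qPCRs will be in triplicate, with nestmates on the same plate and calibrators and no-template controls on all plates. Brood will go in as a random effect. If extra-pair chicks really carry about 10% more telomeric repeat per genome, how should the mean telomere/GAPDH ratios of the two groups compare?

Following the DNA from the stored blood onward, the first question is what 16–17 years has done to it. Fragmentation could shift the ratio if it destroyed amplifiable GAPDH and telomeric template at different rates. However, the EDTA in cold Queen's buffer suppresses nucleases, and both amplicons are short, so moderate breakage leaves nearly all targets usable. Nestmates bled together also share their storage history. To erase your effect, storage would have to lower the ratio by about 9% specifically in extra-pair chicks, and there is no plausible reason for damage to follow paternity.

At extraction, some DNA stays in the lysate or on the column, and very short fragments wash through. More can stick to the tube at 0.25 ng/µl. Losing bulk DNA removes both targets together, while any preferential loss of repeats should affect both groups similarly with one kit and one handling schedule. Extracting nestmates in the same batch and using low-binding tubes will help keep it that way. NanoDrop error likewise changes the input to both reactions and cancels within their linear range.

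At amplification, the telomere primers also count interstitial repeats, which can be abundant in birds. That would dilute a difference confined to chromosome ends, but your premise is 10% more repeat per genome, which is what the assay measures. GAPDH supplies the genome count, and keeping nestmates on one plate means that plate and calibrator errors largely cancel in their comparison.

You should therefore expect the extra-pair chicks' mean telomere/GAPDH ratio to be about 1.10 times that of their within-pair nestmates. If the within-pair mean is 1.00, the extra-pair mean should be near 1.10, equivalent to the telomere reaction crossing threshold roughly 0.14 cycles earlier for the same GAPDH value at near-perfect efficiency. Individual chicks will overlap considerably, but the expected difference stands.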